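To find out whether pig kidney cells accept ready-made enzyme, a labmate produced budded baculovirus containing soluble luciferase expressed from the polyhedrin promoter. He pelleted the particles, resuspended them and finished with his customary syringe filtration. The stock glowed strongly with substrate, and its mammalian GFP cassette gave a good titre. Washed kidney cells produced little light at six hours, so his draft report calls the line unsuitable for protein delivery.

That verdict may blame the cells for damage done at the bench. A concentrate that has been filtered can deliver genes almost normally yet deliver far less free enzyme, possibly because the loose envelope tears. Neither of his checks would notice, since GFP tracks DNA and escaped luciferase still glows in the tube.

He should make a fresh batch, clearing the culture at 4,000 × g for 10 minutes and using the 0.45 µm PVDF filter while the supernatant is still dilute. After 90 minutes at 80,000 × g in sterile tubes, he should gently resuspend in ice-cold sterile PBS and aliquot directly. A sample should be cultured for contaminants.

Next, he should put one portion through his old finishing step and give both versions to the kidney cells at identical transducing units per cell, below saturation. If that portion yields less light from washed cells at six hours but similar GFP at 24, the handling lost cargo. The size of this loss has no established general value. He should judge the line using the untouched portion.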